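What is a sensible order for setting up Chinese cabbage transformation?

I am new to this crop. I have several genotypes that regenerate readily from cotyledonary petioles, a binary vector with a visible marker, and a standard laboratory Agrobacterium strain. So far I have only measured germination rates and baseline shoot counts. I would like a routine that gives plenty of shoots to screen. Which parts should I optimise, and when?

Most people perfect the hormones on uninfected explants and then add any helper chemicals together with the bacteria. That tunes the medium for the wrong tissue and can deliver the help too late. Infection cuts shoot production by around half, even in good genotypes, and increases the amount of NAA needed.

Begin with the seedlings. Raise them from sterilised seed on 50 µM tenoxicam, an immunity-dampening drug, and stop exposure when you excise the cotyledons. A gain of about a third in total shoots is a reasonable hope. Supplying it in co-cultivation or shoot induction medium does not bring that benefit.

Next, inoculate the petioles for about two seconds at OD600 0.2 and keep them dark at 23 °C for three days.

Only now should you optimise auxin. Spread these explants across your usual NAA level and several above it, with constant cytokinin, silver nitrate and an antibiotic against Agrobacterium. Compare shoots per explant after 25–30 days.

These are working settings, and the tenoxicam timing has little independent confirmation, so keep a solvent control for each genotype.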